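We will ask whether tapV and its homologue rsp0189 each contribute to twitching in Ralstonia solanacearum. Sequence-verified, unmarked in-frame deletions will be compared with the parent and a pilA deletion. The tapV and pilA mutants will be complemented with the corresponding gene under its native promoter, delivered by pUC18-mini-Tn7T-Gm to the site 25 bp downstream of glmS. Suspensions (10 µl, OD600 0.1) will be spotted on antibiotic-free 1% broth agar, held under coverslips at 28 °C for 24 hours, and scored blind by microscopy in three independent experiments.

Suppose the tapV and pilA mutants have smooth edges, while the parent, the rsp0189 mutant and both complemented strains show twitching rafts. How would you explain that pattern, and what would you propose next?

If this pattern misled you, the fault would have to lie in something the controls don't separate. One candidate is the complementation itself, since the rescued strains gain a Tn7 insertion and gentamicin resistance along with the gene. To fool you, that cassette would have to create rafts in a strain unable to twitch. It sits in single copy at a normally neutral site, the plates contain no antibiotic, and it cannot plausibly replace the missing pilin in the pilA mutant. A bypass specific to tapV is also very unlikely. An empty-Tn7 strain would be tidy, but your conclusion doesn't depend on it.

Another candidate is a secondary mutation acquired during construction, such as the spontaneous phcA changes that alter colony form and motility in Ralstonia. However, restoring tapV would not repair an unrelated lesion. Rescue from a distant site likewise argues against an effect of the deletion on neighbouring genes.

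The softer result is rsp0189. Rafts at 24 hours show that cells can twitch, but a moderate loss of speed could pass unnoticed. That limits how strongly you word the negative, without affecting the contrast with tapV.

I would conclude that tapV is required for visible twitching under these conditions, whereas rsp0189 is dispensable and cannot substitute for tapV at its native expression level. Next, ask whether the tapV mutant lacks pili or has pili that don't work. Compare PilA in whole cells and sheared surface fractions, supported by electron microscopy, with the pilA mutant as the negative control. Little cellular PilA would suggest an expression or stability defect, normal cellular but little surface PilA would suggest poor assembly or excessive retraction, and abundant surface pili would suggest defective retraction or coordination. For rsp0189, check that it is expressed and measure edge expansion by time-lapse imaging.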